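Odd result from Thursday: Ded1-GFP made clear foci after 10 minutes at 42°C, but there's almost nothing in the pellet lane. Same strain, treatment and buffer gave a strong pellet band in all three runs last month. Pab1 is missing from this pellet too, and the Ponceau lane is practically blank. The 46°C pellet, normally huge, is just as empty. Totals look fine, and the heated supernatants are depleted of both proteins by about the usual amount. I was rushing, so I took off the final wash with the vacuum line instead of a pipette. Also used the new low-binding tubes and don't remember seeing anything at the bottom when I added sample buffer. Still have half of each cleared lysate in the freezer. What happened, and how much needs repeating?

You almost certainly aspirated the pellets, which grip low-binding tubes poorly. The depleted supernatants show that the proteins sedimented as usual, and the blank Ponceau and empty 46°C lane fit losing them afterward.

Only the fractionation and blot need repeating. Thaw the saved lysates on ice, mix gently without clearing again, and spin in your old tubes with the hinges outward. Pipette off each wash from the opposite side, leaving 10 to 20 µl behind.

Run fresh total, supernatant and pellet samples together, including the unheated control, because freezing can itself aggregate proteins. If that control stays soluble and the 46°C pellet returns, you've recovered the experiment, though note the freeze-thaw before pooling numbers with last month's. If either fails, start from fresh cultures.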